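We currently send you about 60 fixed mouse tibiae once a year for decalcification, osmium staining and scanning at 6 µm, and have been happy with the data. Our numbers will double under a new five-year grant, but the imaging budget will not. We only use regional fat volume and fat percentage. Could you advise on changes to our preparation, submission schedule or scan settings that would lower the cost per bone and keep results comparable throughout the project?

The best saving is likely to come from scanning at 10 to 12 µm with several bones per holder. Regional fat volume and percentage rarely need 6 µm, which mainly helps resolve individual adipocytes.

Before switching, we would rescan 10 to 12 of your stained tibiae, spanning low to high fat, at both resolutions. Sparse proximal fat is most sensitive to voxel size, so if agreement is poor there, we would try 8 µm.

We would also suggest the following:

- Limit scans to the regions you analyze, since scan length drives time.
- Remove all soft tissue, fix for a consistent 24 to 48 hours in neutral buffered formalin, and ship in PBS. Avoid ethanol, which extracts lipid.
- Decalcify in your lab to save labor, using 14% EDTA, pH 7.4, for two to three weeks. If your percentage relies on a mineralized scan for marrow volume, that scan must come first.
- Send two batches of about 60 a year, which keeps runs full and limits storage. Balance experimental groups within each batch.
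- Avoid stockpiling bones for years, and ship by ground if practical. Long storage or flying may promote proximal cortical ruptures that leak marrow, though neither is a proven cause. We would check the slices and base proximal and total fat on intact bones.

For comparability, we would fix the settings, threshold and landmarks for all five years, and include a phantom and a few newly stained control bones in each batch. Send us your budget and regions of interest, and we can price these options.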